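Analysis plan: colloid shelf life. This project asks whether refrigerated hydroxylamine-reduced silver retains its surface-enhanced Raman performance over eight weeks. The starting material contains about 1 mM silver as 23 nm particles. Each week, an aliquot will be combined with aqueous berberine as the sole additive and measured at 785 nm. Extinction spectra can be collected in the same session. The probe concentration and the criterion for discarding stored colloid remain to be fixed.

**Probe dose.** We will use 1 µM berberine, made from 10 µL of 20 µM stock and 190 µL of colloid and measured immediately. A saturating dose is unsuitable because the probe governs aggregation. The response has a narrow maximum around 1 µM, with severalfold losses at 10-100 µM and no detectable signal at 0.1 µM.

**Verification.** Evidence for this optimum is limited, so baseline work will cover 0.1 to 100 µM in decades, followed by finer spacing around the best dose. The strongest extinction band near 700 nm will corroborate the choice. Visible aggregation will not qualify, since it also accompanies overdosing. Monolayer estimates will not be used, since their range covers the entire peak.

**Outcome.** We will track the 1242-1308 cm⁻¹ area at constant dose and mixture age. Agreement among several normalised bands will argue against reorientation. Changes within 5-10% will count as repeat scatter.

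**Discard rule.** A larger decline will trigger a new scan in unused aliquots, including lower doses. Colloid will be discarded only if no dose restores the baseline signal.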